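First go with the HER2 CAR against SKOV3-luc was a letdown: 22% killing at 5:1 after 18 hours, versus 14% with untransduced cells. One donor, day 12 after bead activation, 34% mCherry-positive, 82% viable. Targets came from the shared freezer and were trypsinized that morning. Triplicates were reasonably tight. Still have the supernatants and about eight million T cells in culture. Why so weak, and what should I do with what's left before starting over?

My first suspect is the targets: shared stock of uncertain identity, freshly trypsinized, possibly with reduced surface HER2. Next is poor surface CAR, which mCherry doesn't measure. Also, 5:1 total cells is only 1.7:1 transduced.

I'll stain the targets for HER2 and the T cells with HER2-Fc, and test the supernatants for interferon gamma. Strong CAR-specific release would suggest recognition is fine and these fairly resistant targets need longer.

If the CAR stains, I'll repeat with 10,000 targets per well, plated the day before, at 1:1, 3:1 and 10:1 mCherry-positive cells, reading separate plates at 24 and 48 hours. Adding a verified HER2-positive line brings that to five million T cells, leaving some to freeze. Controls are matched untransduced cells, targets alone and detergent lysis.

Low HER2 means new targets. Absent surface CAR means checking the construct before transducing again: I'd sequence it and blot for CD3 zeta to see whether CAR protein accumulates at all. If it doesn't despite a correct sequence, a version without mCherry is worth trying.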